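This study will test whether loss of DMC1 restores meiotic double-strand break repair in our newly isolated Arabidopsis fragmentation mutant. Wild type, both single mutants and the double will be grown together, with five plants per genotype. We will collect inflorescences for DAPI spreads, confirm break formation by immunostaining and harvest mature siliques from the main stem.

Scoring intact univalents at metaphase I is customary, but it can miss breaks that surface only when sisters separate. Our primary outcome will therefore be fragmented cells divided by cells scored at anaphase II to early telophase II, calculated per plant, with at least 50 cells per genotype. We will also count fragments per cell to detect partial repair.

We will declare repair restored only if breaks form and this outcome stays near that of *dmc1*. Seeds per silique should also approach the low *dmc1* value. Improvement confined to meiosis I will be reported as milder but still defective.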